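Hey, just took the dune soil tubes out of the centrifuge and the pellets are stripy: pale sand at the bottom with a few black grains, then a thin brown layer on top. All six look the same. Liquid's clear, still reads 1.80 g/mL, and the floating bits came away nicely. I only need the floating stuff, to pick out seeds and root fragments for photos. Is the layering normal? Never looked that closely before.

Yes, that's normal. Grains settle according to size and density, so the sand reaches the bottom first and the slower silt and clay land on top as a thin brown layer, usually coloured by iron oxides and bound organic matter. The black grains are most likely heavy minerals such as magnetite or ilmenite, which are common in dunes. Six matching tubes, clear liquid still at 1.80 g/mL and a float that came away cleanly all point to a good separation, so carry on with the floating material.

To get it ready for photos:

1. Rinse it soon with plenty of deionised water on a fine mesh or filter, because dried heavy liquid leaves a crust that hides surface detail. A mesh of about 63 µm keeps even tiny seeds and fine roots.
2. Wash it into a Petri dish and sort it in a little water under a dissecting microscope, using a fine paintbrush or soft forceps.
3. Photograph the roots while damp or just submerged, since they shrivel as they dry. Seeds usually look best once their surfaces have dried and stopped shining.
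4. Use diffuse light, a plain contrasting background and a scale bar.

If you can't take the photos today, the rinsed material will keep for a few days damp in the fridge.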